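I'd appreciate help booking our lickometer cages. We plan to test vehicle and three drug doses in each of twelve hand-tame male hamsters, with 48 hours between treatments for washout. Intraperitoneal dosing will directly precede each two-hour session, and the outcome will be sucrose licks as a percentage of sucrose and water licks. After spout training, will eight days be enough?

Before counting days, consider whether the total you divide by will stay comparable across them. A denominator with a response of its own writes that response into every score. In viral entry screens, for example, the control envelope enters some cell lines poorly, probably through a block specific to its route, so everything normalized to it looks too high.

Your error would probably run the other way. In male mice, an unfamiliar injection increases water drinking and lowers preference without much affecting sucrose. This persists with injections every other day, which is your spacing. I don't know that hamsters react similarly, but if so, all your scores could be depressed, and any waning would be entangled with treatment order.

I would reserve about three weeks. Start with three or four uninjected sessions, then give vehicle before daily sessions and examine water licks separately. If they rise, continue until they return to the uninjected range on injected days. Daily repetition settles mice within several sessions, but your hamsters' water counts must set the start date. Then run the four treatments in counterbalanced order, with vehicle injections and sessions on the washout days so that the daily routine is never broken.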